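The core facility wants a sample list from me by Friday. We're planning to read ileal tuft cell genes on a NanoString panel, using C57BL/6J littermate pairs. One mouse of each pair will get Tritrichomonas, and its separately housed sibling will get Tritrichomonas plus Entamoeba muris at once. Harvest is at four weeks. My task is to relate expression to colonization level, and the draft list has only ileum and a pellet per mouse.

Littermate matching and a different transcript assay won't fix that pellet. With both protists present, cecal Tritrichomonas drops, fecal copies don't, and tuft gene expression follows the cecum. Succinate and ileal qPCR can't fill in.

I'll add cecal contents for 18S qPCR and plot every mouse's panel counts against its cecal copies, allowing for group, sex and pairing. If the groups fall along one line, I'll keep reduced burden as my favored explanation. If co-infected siblings run lower at comparable burdens, I'll look into possible extras, such as altered succinate delivery or partial suppression.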